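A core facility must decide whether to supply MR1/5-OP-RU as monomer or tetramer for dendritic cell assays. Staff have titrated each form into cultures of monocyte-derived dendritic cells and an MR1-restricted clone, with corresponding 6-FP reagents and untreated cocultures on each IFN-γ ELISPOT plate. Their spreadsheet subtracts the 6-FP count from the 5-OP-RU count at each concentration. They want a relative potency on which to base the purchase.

A potency ratio depends on two EC50 values, and each EC50 depends on a correctly estimated plateau.

Agonist counts follow R(d) = bottom + (top − bottom)/(1 + (EC50/d)^h), where d is dose and h is slope. Control counts equal background plus some increment, u(d). The spreadsheet therefore returns R(d) − background − u(d), which preserves the curve's shape only if u stays constant.

That condition can fail here. MR1/6-FP tetramer that is inactive when plate-bound can stimulate at high doses once dendritic cells are included. By then R has leveled off, so the difference sags, dragging down the fitted plateau and distorting the EC50. Only one clone supports this warning, so inspect each format's own control.

It follows that staff should undo the subtraction and plot each 6-FP series against the untreated cocultures. They should flag doses where it rises, fit the agonist counts directly, and confirm that each EC50 lies below those doses.

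Finally, assuming full occupancy, monomer potency relative to tetramer per ligand is 4 × EC50(tetramer)/EC50(monomer). Test the difference on that per-ligand scale with an extra sum-of-squares F-test.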